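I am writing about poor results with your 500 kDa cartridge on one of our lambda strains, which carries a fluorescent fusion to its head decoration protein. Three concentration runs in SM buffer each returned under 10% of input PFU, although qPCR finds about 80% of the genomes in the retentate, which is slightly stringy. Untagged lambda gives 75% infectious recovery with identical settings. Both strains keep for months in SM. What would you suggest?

The likeliest explanation is that the fusion weakens the capsid, so heads rupture during pumping. Lambda's decoration protein, gpD, reinforces the shell, and a bulky tag can reduce its coverage without affecting storage. Released DNA stays in the retentate, explaining both the stringiness and the qPCR recovery. Less likely, the tag makes intact particles aggregate.

To distinguish these, treat input and retentate samples with DNase I, inactivate it, and repeat the qPCR. Loss of stringiness and most of the retentate signal indicates rupture. If the genomes remain protected, check for clumps by fluorescence microscopy or damaged tails by EM.

For the next run, I suggest a small trial with these changes:

- Halve the crossflow, keep transmembrane pressure around 2 to 3 psi, and avoid throttling the retentate line.
- Submerge the return and eliminate foam, since air interfaces damage capsids.
- Keep 10 to 20 mM magnesium present to stabilize the heads.
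- Stop at about fivefold concentration, titering along the way. This also limits aggregation.

If recovery stays low, use 10% PEG 8000 with 1 M NaCl and resuspend gently in SM. For a lasting fix, supply untagged gpD during growth, which gives sturdier mixed capsids at some cost in brightness.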